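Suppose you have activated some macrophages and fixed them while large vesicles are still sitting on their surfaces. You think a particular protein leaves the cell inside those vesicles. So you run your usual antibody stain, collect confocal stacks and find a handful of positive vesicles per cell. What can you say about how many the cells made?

Calling these cells poor secretors could mistake your own washing for biology. Just 0.01% SDS plus 0.004% Triton X-100 can strip fixed vesicles, and ordinary protocols use far more Triton. Start over with 0.0015% SDS plus 0.0006% Triton in PBS, give it eight minutes at room temperature, and rinse once, softly. Use no detergent afterward. You may still lose something like half, so say “at least” when quoting your count. Evidence for this recipe is limited, so check your own losses under transmitted light before and after staining.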